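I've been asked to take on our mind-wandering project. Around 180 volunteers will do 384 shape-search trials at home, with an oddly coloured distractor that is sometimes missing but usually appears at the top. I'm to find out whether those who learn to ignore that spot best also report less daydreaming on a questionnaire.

I should estimate split-half reliability first, corrected with 2r/(1+r), with and without bivariate outliers on odd-trial and even-trial scores. Suppression (rare-location minus frequent-location time) is solid for groups but unreliable per person, and dropping outliers costs about two thirds of its reliability. A bare null would tell me little.

I'll keep the no-distractor trials, because capture (rare-location minus no-distractor time) correlates around .6 with same-trial suppression.

If √(suppression reliability × questionnaire reliability) is undetectably small, I'll improve the measure. Otherwise, I'll score suppression and capture from different halves of the rare-location trials and report raw and capture-adjusted correlations.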